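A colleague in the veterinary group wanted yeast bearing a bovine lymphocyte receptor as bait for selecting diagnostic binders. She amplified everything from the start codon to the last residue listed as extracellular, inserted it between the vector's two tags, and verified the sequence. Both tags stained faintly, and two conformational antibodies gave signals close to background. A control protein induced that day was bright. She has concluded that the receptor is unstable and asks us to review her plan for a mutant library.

Both tags belong to the same chain as the receptor, so anything that keeps the fusion inside the cell dims them together. Her data therefore cannot single out the fold. Her insert retains the native signal peptide, and since the extracellular annotation marks topology, it may also end in hydrophobic residues beyond the domain. Either segment can sharply reduce display and nearly eliminate conformational binding, and every library member would inherit it. She should test the boundaries first.

1. Compare both ends with a structure or prediction, and flag hydrophobic residues outside the fold. Use exon junctions as candidate cuts, preserving structural cysteines and required epitopes.

2. Build versions with and without each suspect segment. The default should lack the native signal peptide, since the vector supplies one.

3. Induce each three times independently, and set voltages with the bright control. Measure the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibodies for folding.

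4. Divide each geometric mean by that of the trimmed construct. A fall in both tags means poorer display, and a larger fall in antibody binding suggests poorer folding too. Losing only the C-terminal tag suggests truncation.

5. Heat displaying cells for ten minutes at about 45 to 75 °C, cool them, and confirm that antibody binding falls.

6. Keep the construct with the best binding and display.

If trimming restores tags but binding stays weak, her library becomes reasonable. She should mutagenize the trimmed gene at about three nucleotide changes per copy and sort for binding relative to display. Hits need checking with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of soluble protein.

The boundary evidence comes from a single protein, and intracellular retention is only the likely explanation, so her own comparison must decide.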